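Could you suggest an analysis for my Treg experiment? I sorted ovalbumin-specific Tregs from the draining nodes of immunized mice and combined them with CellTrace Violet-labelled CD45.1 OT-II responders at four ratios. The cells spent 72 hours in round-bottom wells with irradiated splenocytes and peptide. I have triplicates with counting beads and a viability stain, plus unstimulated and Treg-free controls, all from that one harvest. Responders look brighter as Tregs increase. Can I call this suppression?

Yes, provided viability is comparable. A single harvest can mislead when it samples a draining node in a living animal, because divided responders leave control nodes while antigen-specific Tregs appear to retain them. Your responders divided in wells, which they could not leave, so the usual endpoint analysis is appropriate.

1. Gate live, single CD45.1 CD4 responders. Make sure unlabelled Tregs and splenocytes are excluded, since they would resemble highly divided cells.
2. Locate generation zero with the unstimulated control and fit the remaining peaks.
3. With Nᵢ cells in generation i, calculate each well's expansion index as ΣNᵢ/Σ(Nᵢ/2ⁱ), provided the peaks are resolved well enough to fit.
4. Use the beads to obtain live responders per well, and compare dead fractions across conditions.
5. Plot the index and the count against Treg ratio, alongside the Treg-free control.

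If both fall as Tregs increase and viability holds steady, report dose-dependent suppression of proliferation in culture. Your triplicates are technical replicates, so repeat with independent Treg preparations for statistics, keeping the same 72-hour endpoint.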